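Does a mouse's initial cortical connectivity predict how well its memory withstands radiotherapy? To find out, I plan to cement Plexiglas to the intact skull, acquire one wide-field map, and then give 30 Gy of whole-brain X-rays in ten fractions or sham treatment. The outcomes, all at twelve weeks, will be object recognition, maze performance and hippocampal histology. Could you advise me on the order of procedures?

Your order works. There are unconfirmed indications that X-rays can impair an implanted window's optics, which matters when images are taken through it during or after treatment. Your only map precedes the first fraction, and neither behavior nor histology depends on a clear window.

Give age-matched mice identical surgery, let them recover and collect the maps. Randomize them to radiation or sham treatment with equal anesthesia, score outcomes blind, and test whether initial connectivity predicts outcomes differently between groups. Implant first as planned, without an optical pilot.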